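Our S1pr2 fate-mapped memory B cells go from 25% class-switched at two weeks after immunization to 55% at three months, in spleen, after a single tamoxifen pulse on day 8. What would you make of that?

Most likely you're seeing continued germinal center output. A day 8 pulse labels GC cells whose descendants keep producing memory for weeks, and early output is richer in IgM while later output is more often switched. The pulse can also label activated cells that become mostly unswitched memory outside GCs, a pool that GC output then dilutes. It needn't mean that memory cells switched after leaving.

The other good candidate is preferential loss of IgM memory from the spleen, so check absolute numbers. Rising switched counts favor continued output, whereas stable switched counts with falling IgM counts favor loss or redistribution. Also gate CD38+ GL7-negative cells strictly, to exclude lingering GC cells.

To test it, collapse GCs from day 14 with anti-CD40L (three 250 µg doses on alternate days), alongside control antibody. If the switched fraction stays near 25% at three months, later output explains the rise. The GC-independent share is uncertain across models, so check your two-week unswitched cells: few V gene mutations and low CD80 and PD-L2 would suggest that origin.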